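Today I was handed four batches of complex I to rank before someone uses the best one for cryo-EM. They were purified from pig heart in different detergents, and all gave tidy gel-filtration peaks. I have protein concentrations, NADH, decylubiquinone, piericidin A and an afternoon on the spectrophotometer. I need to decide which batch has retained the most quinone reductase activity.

Could anything else be supplying the rate? With Yarrowia enzyme I would worry about NDH2, an alternative dehydrogenase that can survive chromatography and add piericidin-insensitive NADH oxidation. I would then use deamino-NADH to leave its contribution out. These batches are from pig, though, and mammals do not have NDH2, so ordinary NADH will do.

I will assay each batch in replicate under identical conditions, with and without piericidin, and fit the linear absorbance decline. Then I will rank them by inhibitor-sensitive rate per milligram and pass on the best one.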